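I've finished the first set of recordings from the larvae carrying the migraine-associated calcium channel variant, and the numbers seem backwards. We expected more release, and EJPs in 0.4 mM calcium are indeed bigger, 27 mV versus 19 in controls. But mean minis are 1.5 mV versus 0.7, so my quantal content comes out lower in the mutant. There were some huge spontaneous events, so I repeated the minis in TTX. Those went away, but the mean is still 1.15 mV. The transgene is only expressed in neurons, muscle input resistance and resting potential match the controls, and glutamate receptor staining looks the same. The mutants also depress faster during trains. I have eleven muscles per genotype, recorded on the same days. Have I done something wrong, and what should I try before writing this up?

Your recordings are probably fine. My best bet is that many mutant minis are multiquantal, inflating your denominator. Minis can stay enlarged even after TTX or calcium removal abolishes the giants, so measure the unit from evoked responses.

Without TTX, lower calcium separately for each genotype until about 80% of stimuli fail, leaving mostly single-vesicle successes. Start near 0.14 mM, though mutants may need 0.1 mM or less. Stimulate well above threshold, collect about 100 successes at the expected latency, and take the histogram's first peak above the failures as your unit. It should stay put as calcium falls further.

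The natural log of trials divided by failures estimates quantal content at that concentration only. At matched calcium, your faster depression suggests it will be higher in the mutant.

For 0.4 mM, divide the EJP by your measured unit, checking that resting potential and input resistance match between salines. You should also correct for nonlinear summation, which penalizes the larger EJP. Assuming a 65 mV driving force, Martin's correction gives about 46 and 27 mV. Mutant quantal content is then 40 using the TTX minis, or 66 if the unit is 0.7 mV, against 38 in controls. This can overcorrect, so confirm by voltage clamp if possible.

A normal first peak would support multiquantal minis, though indirectly. Check your existing traces too, for notched rising phases and a main peak near 0.7 mV with a shoulder at twice that. If the first evoked peak is also shifted, the vesicles may really contain more glutamate, making VGLUT staining and EM worthwhile.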